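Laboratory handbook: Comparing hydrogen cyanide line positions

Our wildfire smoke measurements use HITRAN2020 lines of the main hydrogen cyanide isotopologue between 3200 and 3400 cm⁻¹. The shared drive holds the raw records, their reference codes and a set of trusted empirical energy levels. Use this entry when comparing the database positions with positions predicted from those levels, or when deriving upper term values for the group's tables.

1. Pair each fully assigned line with the parent list named in its reference code, ignoring branch, upper J and upper parity. Require the same lower state, wavenumber within 0.005 cm⁻¹ and intensity within a factor of two. These fields survive when the P/Q/R letter is wrong, as it may be on a third or more of this isotopologue's lines.
2. Confirm matching temperature and abundance conventions, and vary the tolerances, because pairs must be unique and stable.
3. Tally agreeing, differently labelled and unmatched lines. The rate cannot be assumed for any particular range, release or isotopologue.
4. Resolve conflicts by finding which trusted level with J′ = J″ − 1, J″ or J″ + 1 equals E″ + ν. Correct branch and parity, since a wrong J′ shifts predictions by roughly 3J cm⁻¹. Keep the originals, and read some raw records to exclude parser faults.
5. Now join or group, without a wavenumber window, so that real discrepancies remain visible. Keep purely calculated positions out of empirical averages.
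6. Plot absolute residuals logarithmically before and after, because a successful repair improves both strong and weak lines.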